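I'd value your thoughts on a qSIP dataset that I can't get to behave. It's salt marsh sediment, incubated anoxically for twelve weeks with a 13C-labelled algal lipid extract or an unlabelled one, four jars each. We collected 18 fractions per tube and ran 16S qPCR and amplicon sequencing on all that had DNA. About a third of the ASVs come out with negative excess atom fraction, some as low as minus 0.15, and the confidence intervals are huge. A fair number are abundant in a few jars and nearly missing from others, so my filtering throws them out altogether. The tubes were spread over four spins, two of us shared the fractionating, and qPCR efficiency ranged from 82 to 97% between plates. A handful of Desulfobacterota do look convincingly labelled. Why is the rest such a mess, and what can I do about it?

My best bet is density offsets between tubes, since minus 0.15 needs only about 0.008 g/mL of error. Some negatives are expected for unlabelled taxa.

1. Plot each tube's weighted mean densities for abundant, probably unlabelled ASVs by spin and operator. If they shift together, use them to align the tubes.
2. Variable qPCR distorts weighting when a gradient spans plates. Rerun each gradient on one plate with shared standards.
3. Patchy ASVs probably reflect real jar differences. Require presence in three jars per treatment, or aggregate to genus.

If treatment is confounded with spin, respin leftover DNA in balanced runs with an internal density standard. Failing that, report only the Desulfobacterota that stay labelled after alignment and after dropping each jar in turn.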